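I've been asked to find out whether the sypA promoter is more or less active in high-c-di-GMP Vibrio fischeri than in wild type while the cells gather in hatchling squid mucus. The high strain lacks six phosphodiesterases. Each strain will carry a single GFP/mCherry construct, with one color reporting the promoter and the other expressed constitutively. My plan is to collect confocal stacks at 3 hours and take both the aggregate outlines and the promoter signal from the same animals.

This strain, in squid, with a two-color reporter, makes me stop and think. When it carries the c-di-GMP sensor pFY4535, it shows small, diffuse groups in the mucus instead of aggregates. With that plasmid I would need other animals with a plain label for morphology, and I would withhold the strain's host reading.

But my construct is the GFP/mCherry promoter reporter. It works for sypA in squid, and the high strain carrying it aggregates just as it does with constitutive GFP. I will be measuring the structures I care about, so I have no reason to add a second set of hatchlings.

Here is what I'll do.

1. I'll grow both reporter strains under the same conditions and inoculate groups of hatchlings at matched doses, spreading each clutch across both groups.
2. I'll stagger the inoculations so that each animal is imaged at 3 hours. Laser power and detector settings will stay fixed, with neither channel saturated.
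3. I'll draw aggregate outlines in the constitutive channel. Drawing them in the promoter channel would overlook aggregates with weak sypA activity.
4. I'll note areas and counts for every animal. One with no aggregates gets a count of zero and contributes no ratio.
5. I'll measure background for each channel in a nearby region without bacteria and subtract it. Then I'll divide the promoter signal by the constitutive signal within each outline.
6. I'll summarize the ratios by animal before comparing strains, because aggregates in one squid are not independent replicates.

I'm going ahead with one reporter group per strain, taking outlines and relative sypA activity from the same stacks.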